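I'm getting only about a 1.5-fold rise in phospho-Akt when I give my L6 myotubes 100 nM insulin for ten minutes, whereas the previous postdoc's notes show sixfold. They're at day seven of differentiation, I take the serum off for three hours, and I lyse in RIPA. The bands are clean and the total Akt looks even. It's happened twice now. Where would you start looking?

Start with fresh insulin, since a tired stock is the likeliest cause and the easiest to fix. Dissolve powder in about 10 mM HCl, or open a new vial of solution, and dilute on the day into medium with 0.1% BSA to limit sticking to plastic. For reference, 100 nM is about 0.58 µg/mL. Also add fresh phosphatase inhibitors to the RIPA, which often comes without them, and lyse on ice immediately.

Then look at your untreated lanes, ideally beside one of the postdoc's lysates. A weak stimulated band fits bad insulin or phosphate loss, whereas a strong basal band suggests incomplete starvation. In that case, wash twice, starve for four to five hours, and make sure no insulin is in the differentiation medium. Handle controls identically and check a shorter exposure, since saturated bands compress fold changes.

The cells are my next suspect. L6 cultures can lose fusion and insulin responsiveness with high passage or repeated overgrowth, so look for plenty of long, multinucleated myotubes at day seven.

One plate should sort this out. Run untreated, old insulin, fresh insulin and 100 ng/mL IGF-1 under both your current and the more thorough starvation. If only fresh insulin and IGF-1 work, it was the stock, and if the baseline drops, it was starvation. If everything stays weak despite fresh inhibitors, thaw an early vial and follow the postdoc's differentiation conditions exactly.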